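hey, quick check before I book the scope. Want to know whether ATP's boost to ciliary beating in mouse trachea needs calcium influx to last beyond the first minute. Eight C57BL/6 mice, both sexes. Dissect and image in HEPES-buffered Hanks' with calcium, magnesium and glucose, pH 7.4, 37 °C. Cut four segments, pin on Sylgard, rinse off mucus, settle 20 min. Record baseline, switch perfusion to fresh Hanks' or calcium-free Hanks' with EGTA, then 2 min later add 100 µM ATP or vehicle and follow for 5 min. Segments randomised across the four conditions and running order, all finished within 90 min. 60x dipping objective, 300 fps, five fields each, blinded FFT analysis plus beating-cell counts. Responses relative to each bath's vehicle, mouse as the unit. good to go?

The most plausible route to a misleading answer is that calcium-free solution does something besides preventing influx, so that the ATP response fades for another reason.

Store depletion is the first candidate, since prolonged EGTA exposure drains the internal calcium that ATP releases through P2Y receptors. Here the tissue stays in calcium until two minutes before stimulation, which should largely preserve those stores. The recording also contains its own check, because a preserved early rise followed by a faster decline would show that the tissue could still respond. If the early rise were lost as well, that would be visible and would limit the interpretation. Incomplete bath exchange is the opposite concern, but two minutes of perfusion with EGTA should be adequate for an exposed epithelial surface in an ordinary small chamber.

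Calcium removal can also loosen junctions and alter basal beating. However, total exposure is only seven minutes, the calcium-free vehicle group measures that drift, and beating-cell counts would reveal cells dropping out of the frequency analysis. Changes in flow can stimulate cilia mechanically, but both baths undergo a perfusion switch and both have a vehicle addition. Magnesium and glucose support the tissue, while HEPES holds pH without gassing.

ATP breakdown by surface enzymes could shorten the response, although 100 µM in a perfused bath should leave ample agonist over five minutes. Receptor desensitisation would be reflected in the calcium-containing comparison, and separate segments avoid carryover from an earlier dose. Recording at 300 frames per second comfortably resolves beating at roughly 10 to 30 Hz. Randomisation and the 90-minute limit address regional differences and tissue ageing.

None of these risks is strong enough to justify a change, so go ahead as planned. I am fairly confident that the design can answer the question. A similar early boost in both baths that persists only with external calcium would support a need for influx, while persistence in both would argue against it over this period.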